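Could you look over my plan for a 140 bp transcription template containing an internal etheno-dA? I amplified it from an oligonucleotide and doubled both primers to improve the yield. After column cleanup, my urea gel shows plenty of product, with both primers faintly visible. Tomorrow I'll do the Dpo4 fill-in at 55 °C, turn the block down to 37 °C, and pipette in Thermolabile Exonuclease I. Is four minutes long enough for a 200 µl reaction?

Those visible primers will be sharing a cooled tube with active Dpo4 and dNTPs. At 37 °C they can pair briefly and be extended into dimers, which Exonuclease I is unlikely to clear however long you wait. Put the reaction through a column immediately after fill-in. Make the eluate up to 200 µl in 1X ThermoPol, add 1 µl of exonuclease, and then use your four minutes. Chill, inactivate for one minute at 80 °C, and repurify. Save direct addition for batches whose PCR leaves no detectable primer.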